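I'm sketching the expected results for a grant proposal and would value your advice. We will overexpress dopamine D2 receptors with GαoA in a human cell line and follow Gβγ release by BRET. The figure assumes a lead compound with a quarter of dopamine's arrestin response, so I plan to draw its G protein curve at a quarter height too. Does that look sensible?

The detail that matters is GαoA paired with overexpressed D2. There, even very weak agonists can climb as high as dopamine, most likely because efficient coupling amplifies slight activation. A quarter-height sketch risks a large underestimate.

Different groups get different outcomes, so first run dopamine and weakly activating aripiprazole to about 10 µM in both assays, timed identically. Unless aripiprazole is distinctly partial at GαoA, draw your lead near full height there, and show its low efficacy in a separate arrestin panel without calling the contrast bias.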